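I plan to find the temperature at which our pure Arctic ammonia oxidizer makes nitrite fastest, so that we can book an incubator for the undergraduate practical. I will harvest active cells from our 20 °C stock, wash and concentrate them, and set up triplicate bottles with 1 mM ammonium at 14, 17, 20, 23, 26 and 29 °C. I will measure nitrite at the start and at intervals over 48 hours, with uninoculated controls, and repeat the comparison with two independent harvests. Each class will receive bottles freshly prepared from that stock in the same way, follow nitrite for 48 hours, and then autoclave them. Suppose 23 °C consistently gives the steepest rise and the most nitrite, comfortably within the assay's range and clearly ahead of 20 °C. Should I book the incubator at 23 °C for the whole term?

An ammonia oxidizer can make nitrite quickly at a temperature where it cannot keep growing. Washed, concentrated cells bring their enzymes with them, so over 48 hours you will largely be measuring what that existing machinery can do. An Arctic organism might therefore do best at 23 °C in your bottles and still decline if kept there for weeks.

Would anything in your practical depend on it lasting that long? Each class gets fresh cells from the 20 °C stock, prepared just as in your trial, and autoclaves them after the same 48 hours. The incubator runs all term, but no cell spends more than two days in it. Any heat damage within those two days is already included in your nitrite curves, and none can be passed on to the next class. Your result would not justify moving the stock to 23 °C, but you aren't proposing that.

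As for whether the lead is real, your starting measurements account for nitrite carried through the wash, and the uninoculated bottles would reveal nitrite appearing without cells. Running out of ammonium or saturating the assay would tend to make the best temperatures look alike, whereas you are supposing a clear separation within the assay's range. A brief burst followed by collapse would be visible in the time course, and 23 °C wins on final yield as well as slope. Agreement among triplicates and across independent harvests makes one lucky batch an unlikely explanation.

With steps of three degrees, the true peak could lie at 22 or 24 °C, but finding it would cost more work for a gain your students would hardly notice. The stock's vigour may also vary over the term, though that is more likely to change how much nitrite a class sees than which temperature serves it best.

Your trial is effectively a rehearsal of the practical, so I would be confident in applying it. If it comes out as you describe, book the incubator at 23 °C for the whole term.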